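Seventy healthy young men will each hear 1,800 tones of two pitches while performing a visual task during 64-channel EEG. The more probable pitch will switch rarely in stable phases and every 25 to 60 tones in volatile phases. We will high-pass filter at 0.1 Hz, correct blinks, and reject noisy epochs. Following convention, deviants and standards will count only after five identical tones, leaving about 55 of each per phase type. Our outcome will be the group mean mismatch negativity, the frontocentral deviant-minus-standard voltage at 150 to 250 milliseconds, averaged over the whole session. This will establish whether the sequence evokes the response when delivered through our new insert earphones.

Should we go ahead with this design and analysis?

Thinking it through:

Pooling across the session gives us about 110 deviants and 110 standards per participant, or perhaps 90 of each after rejection. If single-trial noise is around 10 microvolts, each person's difference carries about 1.5 microvolts of error. Across seventy men that falls below 0.2 microvolts, and even with real individual variation, a typical mismatch negativity of one to three microvolts should stand out.

Requiring five identical tones also selects moments when the sequence is locally predictable, making the retained stable and volatile trials more alike. That could weaken a comparison between phases, but we are asking only whether a response exists overall. For that purpose the rule helps, since each deviant breaks an established run and each standard has a comparable recent history.

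The two pitches could evoke different responses in their own right, but switching their probabilities lets both serve in both roles, largely canceling that difference. Repetition also adapts the response to the standard, so some of our negativity may reflect recovery from adaptation. That is part of the conventional measure, and we are making no claim about its mechanism.

The insert earphones add a tube delay and shape the sound spectrum. Sound crosses roughly 30 centimeters of tubing in under a millisecond, which is trivial against a 100-millisecond window, and the delay applies to both trial types. Any loudness difference between pitches is balanced by the same role switching. Meanwhile, the 0.1 Hz filter lies far below the frequencies carrying the response, and the visual task directs attention away from the tones without abolishing a largely automatic effect.

None of these concerns threatens the session-wide group mean, and we can be quite confident of detecting the response if the sequence evokes it through the new earphones. We should go ahead with the design and analysis as planned.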